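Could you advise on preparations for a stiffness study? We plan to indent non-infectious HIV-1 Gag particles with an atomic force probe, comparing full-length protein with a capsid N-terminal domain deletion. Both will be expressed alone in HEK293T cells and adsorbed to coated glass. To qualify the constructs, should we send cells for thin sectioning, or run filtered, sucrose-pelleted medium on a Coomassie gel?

Ask what each test can distinguish. Your gel responds to a protein whatever it has assembled into, and a signal shared by several forms will overstate the one you need. The blood protein ANGPTL3 is a good warning: its three-chain form inhibits a lipase, but routine antibody assays also detect the seemingly inactive lone chains, exaggerating the working amount.

For you, the working form is a closed shell, and the band would include any other Gag that pellets. You might then indent membrane debris and conclude that the deletion softens particles.

The evidence is narrow, but it concerns your very construct and cell line. This mutant can give a strong Coomassie band after filtration and sucrose pelleting without making recognisable particles, probably because aggregates are shed with membrane.

Send the cells for electron microscopy. Fix them at roughly 48 hours, include empty vector, and repeat the transfection independently. Ask the microscopist to distinguish spherical buds and free shells, about 100 nm for full-length Gag, from broad dense patches. Only if the mutant makes shells should you regard the domain as optional and begin indenting.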